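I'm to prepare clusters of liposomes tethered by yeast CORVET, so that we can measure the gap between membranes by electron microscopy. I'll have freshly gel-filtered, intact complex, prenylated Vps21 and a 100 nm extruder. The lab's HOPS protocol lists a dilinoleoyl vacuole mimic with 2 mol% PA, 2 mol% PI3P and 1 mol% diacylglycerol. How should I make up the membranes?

Protein aggregates posing as bridges would be most people's fear, but gel filtration should have removed them.

I'm more concerned that the only amounts I have were chosen for another protein. Thresholds differ, and a capable system held below its own does almost nothing. In neuronal cultures, stripes of guidance protein strong enough to repel one population leave a second unmoved, though it accumulates on fivefold stronger ones.

PI3P is my stripe coating, and CORVET my second population. With the HOPS amount I'd spend microscope time on mostly solitary liposomes, and might blame grid preparation for breaking the contacts.

The known working level for yeast CORVET is about 10 mol% PI3P. I'll use that and drop PC to 37.6 mol%. A simpler membrane is tempting for imaging, but dilinoleoyl PC/PE fails even at high PI3P, so the entire vacuole-mimic background stays. Before making grids, I'll incubate 0.17 mM Vps21-loaded lipid with 100 nM CORVET for ten minutes at 27 °C, and check pelleting against a Rab-free sample.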